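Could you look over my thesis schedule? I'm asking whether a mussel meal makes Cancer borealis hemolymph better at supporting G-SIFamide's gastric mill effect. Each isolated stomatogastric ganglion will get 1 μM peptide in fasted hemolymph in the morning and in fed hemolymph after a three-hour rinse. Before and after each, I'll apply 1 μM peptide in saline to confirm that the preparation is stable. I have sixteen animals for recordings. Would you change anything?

Yes, split them randomly into eight fed and eight fasted tests, with one peptide-in-hemolymph application apiece. Your morning treatment would nearly abolish the afternoon's gastric mill response, and even six hours of rinsing is unlikely to help. Your saline checks would look reassuring regardless: that dose seldom evokes the rhythm, and its pyloric effect survives.

Compare the fraction of rhythmic segments between groups, with ganglia as replicates. Judge rhythmicity by inferior cardiac bursts lasting at least one second with pyloric interruptions, even when the gastric neurons don't alternate neatly.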